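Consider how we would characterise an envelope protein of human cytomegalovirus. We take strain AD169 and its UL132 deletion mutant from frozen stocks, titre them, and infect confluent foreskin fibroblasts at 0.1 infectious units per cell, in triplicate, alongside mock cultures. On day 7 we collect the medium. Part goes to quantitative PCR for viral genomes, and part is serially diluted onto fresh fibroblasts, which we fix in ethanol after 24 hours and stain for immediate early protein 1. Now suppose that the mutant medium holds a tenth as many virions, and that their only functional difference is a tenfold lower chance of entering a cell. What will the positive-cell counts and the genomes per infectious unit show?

The two assays count different things. Quantitative PCR detects a virion's genome whether or not that virion can enter a cell, so, taking genomes as our measure of particles, the mutant medium gives a tenth as many copies per millilitre. Staining for immediate early protein 1 scores only cells in which a virion has entered and begun expressing its genes. That count depends on both the number of virions and their chance of entry, so the two defects multiply: a tenth of a tenth is a hundredth.

We might ask whether spread in the fresh fibroblasts could exaggerate the gap, since the parent would gain again with each round. However, cytomegalovirus needs roughly two to three days to release progeny, and we fix at 24 hours. The stained nuclei therefore reflect the virus we added, and at dilutions where they are well separated, each represents about one infectious unit.

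For illustration, if the parent gives 10⁸ genomes and 10⁶ infectious units per millilitre, the mutant gives 10⁷ and 10⁴. Genomes per infectious unit then rise from 100 to 1,000. Medium from the mock cultures should give only background in both assays.

After correcting for dilution, we will find about a hundredfold fewer positive cells with the mutant, and about tenfold more genomes per infectious unit.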